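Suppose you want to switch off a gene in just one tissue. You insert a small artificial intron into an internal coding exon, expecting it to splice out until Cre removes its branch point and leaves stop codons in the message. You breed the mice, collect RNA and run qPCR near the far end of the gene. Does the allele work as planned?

Measure the junction between the split exon's second half and the following exon, in wild type and both before and after Cre. Why there? The inserted donor can jump directly to that following exon, throwing the second half away. Where this happens, it affects some messages before Cre and virtually all afterwards. Your far-end assay still counts them, so it can look perfectly normal. Also, place the insertion so that losing the second half causes a frameshift, or functional protein may survive. Results differ between alleles, and we don't know how many are affected, so check yours.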